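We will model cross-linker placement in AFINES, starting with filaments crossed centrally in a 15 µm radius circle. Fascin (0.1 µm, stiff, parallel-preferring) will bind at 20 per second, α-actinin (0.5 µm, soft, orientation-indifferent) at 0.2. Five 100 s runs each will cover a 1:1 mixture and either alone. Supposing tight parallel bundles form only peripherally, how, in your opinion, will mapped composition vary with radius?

AFINES represents filaments as bead-spring chains and cross-linkers as springs whose ends bind and unbind stochastically. A linker can readily bridge two filaments only where their separation is near its rest length and any angular preference is met. Short, stiff fascin therefore needs close, nearly parallel filaments. Longer, softer α-actinin tolerates wider gaps and any crossing angle. Once fascin has zipped a bundle, the 0.1 µm spacing favours more fascin and disfavours a 0.5 µm linker.

The hundredfold difference in binding rates might seem to let fascin take over everywhere. However, fast binding cannot stabilise bridges where the geometry is wrong, and most central filament pairs meet at substantial angles. Nor is α-actinin too slow to appear: 0.2 per second corresponds to roughly 5 s per binding event where a site is available, well within a 100 s run. The rates, together with unbinding, will affect overall amounts and the position of the transition, but should not reverse the radial trend.

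I therefore expect the mixture to sort, with α-actinin relatively enriched at the central crossings and the fascin share of bridging linkers rising outward to dominate the tight peripheral bundles. The single-linker runs will show how much of that pattern comes from each linker's own geometric preference and how much from competition. Averaged over the five runs, the map should show an α-actinin-enriched core surrounded by fascin-rich arms.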